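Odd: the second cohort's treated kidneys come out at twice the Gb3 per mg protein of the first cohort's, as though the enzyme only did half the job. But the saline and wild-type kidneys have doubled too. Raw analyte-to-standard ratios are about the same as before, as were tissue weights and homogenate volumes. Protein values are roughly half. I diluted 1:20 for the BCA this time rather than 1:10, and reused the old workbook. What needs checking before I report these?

Check the dilution factor in the workbook first, because it is almost certainly still 10. Applying that to a 1:20 dilution halves the calculated protein and doubles Gb3 per mg in every group, while leaving the raw ratios unchanged, exactly as you describe.

1. Recalculate one sample by hand. Read its concentration from this plate's BSA curve and multiply by 20. If that gives twice the workbook value, you have the answer. Look inside the formulas too, as the 10 may be typed into them.

2. Confirm that the workbook uses this run's standard curve, blank and sample order, and that the more dilute samples still fall within the standards' range.

3. Correct the factor in a saved copy and recalculate the whole cohort. Protein yield per mg tissue, and Gb3 in the saline and wild-type groups, should now be close to the first cohort's. Gb3 per mg wet weight is a useful cross-check because it bypasses the BCA.

4. If the factor was already 20, suspect the BSA standards or the dilution itself. Rerun a few homogenates from both cohorts on one plate at 1:10 and 1:20 with fresh standards. If the cohorts now agree, repeat the BCA for the whole second cohort.

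Also calculate treated Gb3 as a percentage of each cohort's own saline mean. A shared scaling error cancels out, so this tells you straight away whether the enzyme performed equally well, and from your description it did.

If the factor explains it, you can report the corrected values without re-extracting anything. Record the correction, replace any figures already circulated, and make the dilution factor a required, empty input cell in the template so it can't carry over again.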